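When cells are fixed with formaldehyde, extracted in SDS and analyzed by size-exclusion chromatography (SEC) with mass spectrometry, it is natural to expect large, stable complexes to elute at their assembled size. Yet even after human U2OS cells are fixed with 6% formaldehyde for 30 minutes at room temperature, lysed in 4% SDS and separated in 0.2% SDS, proteins of the 28S mitoribosomal subunit appear only as monomers. Respiratory Complex I proteins are also largely monomeric. Expect both to elute late.

The same fixation preserves many cytosolic and membrane complexes, including exocyst, prefoldin, eIF3 and integrin alpha3-beta1, although chaperones and complexes bound to DNA or RNA can give broad or multiple peaks. Failure is not general to mitochondria, as the inner-membrane MICOS complex stays together.

Formaldehyde crosslinks are what hold complexes together in SDS. Too few crosslinks is the likely but unproven explanation for the two failures, although heavily crosslinked material could instead be lost during lysate clarification. Both complexes lie in or face the mitochondrial matrix, but it isn't established that location is responsible. Don't assume that other matrix complexes survive, or that one marker speaks for its compartment. Other cell types, isolated mitochondria and other fixation conditions need their own check.

1. Start with 6% formaldehyde for 30 minutes, which in U2OS cells gives the best balance of tubulin mostly larger than dimers and GAPDH mostly no larger than tetramers. In other systems, titrate to that endpoint by immunoblot. These markers pass even when 28S and Complex I proteins run as monomers.
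2. Use native extraction and SEC for the 28S subunit, which resolves well as a complex that way. Start there for other soluble complexes that run as monomers after fixation. Detergent-free extraction misses most transmembrane proteins, and native separation of Complex I needs a mild detergent.
3. Before SEC, immunoblot fixed and unfixed SDS lysates for a subunit of your own target, without reversing crosslinks, and look for a shift to high mass. To detect losses, compare aliquots taken before and after spinning and filtering, with crosslinks reversed at 95 °C for 30 minutes.
4. If the target does not shift and native separation is unsuitable, first try another formaldehyde concentration or an NHS-ester/diazirine crosslinker. Rescue by either change isn't established.

Monomer-sized elution after fixation does not show that a protein was unassembled in the cell. Predict elution from a complex's assembled size only once you know that the complex itself survives fixation and SDS extraction.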